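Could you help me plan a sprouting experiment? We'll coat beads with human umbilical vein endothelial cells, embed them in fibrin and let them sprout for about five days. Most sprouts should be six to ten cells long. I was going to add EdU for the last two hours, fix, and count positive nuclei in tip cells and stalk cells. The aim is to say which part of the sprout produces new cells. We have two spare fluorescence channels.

You would be marking cells in S phase to locate an event that comes hours later, in a structure whose cells can change places. In some strands of cancer cells invading collagen, cells move forward during G2, and divisions lie ahead of DNA synthesis. Results vary between laboratories and the effect is not established in endothelial sprouts, so use one spare channel to check yours.

1. Grow the sprouts as usual in several independent preparations. Include plenty of beads, because mitoses are rare and their number will limit what you can conclude.
2. Give 10 µM EdU for 2 hours at 37 °C, and fix immediately in 3.7% formaldehyde.
3. Permeabilize with 1% Triton X-100 and detect the EdU. Then stain for phospho-histone H3 to mark mitosis, and counterstain the nuclei.
4. Call the tip cell rank 1 and score up to eight cells back, pooling ranks 5–8. Record both markers for every cell.
5. At each rank, calculate S as EdU-positive cells divided by all cells scored, and M as phospho-histone H3-positive cells divided by all cells scored. Plot S, M and M/S for each preparation.
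6. Compare the shapes of the profiles. This is the deciding step. If M follows S, EdU is a reasonable proxy in your sprouts. If M/S rises toward the tip, EdU understates the front's share of division, and you should turn to the mitotic profile first.

Should you find a mismatch and want to attribute it to movement, film live sprouts every 20 minutes for up to 20 hours. Align about a hundred tracks backward from division and average their signed velocity relative to the tip.

For your present question, start with the double stain, and state where new cells arise from the mitotic counts wherever the two markers disagree.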